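A reaction that looks stalled may have finished long ago. The nitric oxide carrier S-nitrosoglutathione loses its ultraviolet absorbance as it decomposes, but with a thiol and enough selenite, new products push the reading back up. Someone checking only the final plateau would count them as unreacted carrier.

Drug testers can be misled too. They count parasites inside cells by a red fluorescent marker, yet some plant compounds raise the red signal themselves, probably by lodging in the cells and fluorescing. Their potency is then underestimated. In both fields, a wavelength thought to be private turns out to be shared.

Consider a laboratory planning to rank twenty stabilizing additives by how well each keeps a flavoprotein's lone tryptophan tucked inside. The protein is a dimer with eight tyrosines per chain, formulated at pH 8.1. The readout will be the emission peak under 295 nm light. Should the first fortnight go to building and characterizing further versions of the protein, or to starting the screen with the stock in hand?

The ranking assumes that only one component shines at the chosen setting. If another does, changes in either will be read as changes in the first. Here the uninvited contributor may be built into the protein. Although 295 nm light passes over ordinary tyrosine, some protein tyrosines lose a proton near pH 8. The resulting tyrosinate absorbs that light and emits at 340-345 nm, much like a partly exposed tryptophan. A good additive could look mediocre, just as an active drug looks feeble.

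Building first is the better investment. Make a version with no tryptophan and measure it at the screen's concentration, pH and settings. If it is essentially dark, start screening. If it shines, tyrosinate is a likely explanation, though impurities need excluding. Then put the analogue 7-azatryptophan at the original site, check that the protein remains active, and screen with 310 nm excitation, detecting near 380 nm.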